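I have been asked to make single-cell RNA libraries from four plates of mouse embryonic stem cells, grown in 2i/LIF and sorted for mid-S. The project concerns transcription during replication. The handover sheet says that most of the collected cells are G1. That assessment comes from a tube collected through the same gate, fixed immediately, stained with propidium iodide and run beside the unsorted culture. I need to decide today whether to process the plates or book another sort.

My first question is whether I can believe the G1 assignment. I would doubt it if it came from Seurat's default expression scoring, which gives that name to any cell with two negative scores. With these stem cells, it can do so for over half of a good S-phase sample, possibly because its human tumor markers fit them poorly. That would be no reason to reject a sort.

But this assignment came from propidium iodide, which measures DNA content directly. No gene list or fallback label was involved. A mid-S cell should carry roughly one and a half times the G1 amount of DNA, so cells sitting on the G1 peak are not the ones we wanted. Immediate fixation also means they had no time to divide after collection.

I will take the ordinary reading, which is that the sort missed its target. I will hold the plates, review the staining, gate position and drop delay with the operator, and sort again. Library preparation can start once a fresh purity check falls between the 2N and 4N peaks.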